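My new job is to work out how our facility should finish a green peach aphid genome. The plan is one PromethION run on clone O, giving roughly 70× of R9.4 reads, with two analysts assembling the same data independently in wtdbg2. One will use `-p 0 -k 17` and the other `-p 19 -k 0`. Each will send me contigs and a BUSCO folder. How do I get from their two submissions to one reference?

I could just declare a winner, but I might throw away useful sequence. One analyst is seeding with ordinary k-mers and the other with homopolymer-compressed ones. On reads like ours, those runs can find different genes and break at different points, even when their scores nearly tie.

So I need the full BUSCO tables. I'll list the identifiers that are complete only in the weaker submission, then align the drafts. Is each gene really absent from the stronger one, or present but undetected? Does a contig in the weaker draft run across a break in the stronger?

If there is something to gain, I'll give quickmerge the more complete draft as its query. The settings `-l 1837291 -ml 10000` work for this aphid. I'll also run Flye, since its unmerged assembly can be the best choice.

To keep the comparison fair, every finalist gets the same polishing. Then I'll check duplication with BUSCO and short-read k-mers, and look for long reads across each new join, since wrong joins raise N50 too. I'll release the merge if it passes and still leads, and the best single assembly if it doesn't.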